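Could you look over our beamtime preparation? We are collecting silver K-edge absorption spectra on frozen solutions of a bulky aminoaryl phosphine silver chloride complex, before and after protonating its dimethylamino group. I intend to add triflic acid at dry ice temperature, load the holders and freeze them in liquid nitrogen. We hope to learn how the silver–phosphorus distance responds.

Change the acid to HCl, or you may spend your beamtime measuring solid AgCl. With triflate, precipitation can drive silver off and leave phosphorus protonated, despite the cold. Added chloride appears to bind silver and preserve the Ag–P bond in an ammonium zwitterion.

Validate the preparation at home, because the precedent is a single ligand.

1. Obtain baseline NMR spectra in CD₂Cl₂ at −70 °C.
2. Keeping the tube in dry ice, deliver 0.25 µL of 4 M HCl in dioxane per µmol of complex.
3. Reacquire at −70 °C, moving to −60 and −50 °C if phosphorus remains unresolved. A doublet despite proton decoupling shows retained silver. A singlet accompanied by a P–H proton doublet shows loss.
4. Establish N–H formation by HSQC and integrate the unreacted fraction for your fits.
5. Load and freeze matching samples without exceeding −50 °C.

Fit a model with one phosphorus and two chlorides against alternatives, since that assignment depends on computed NMR parameters. Any distance change will reflect chloride binding as well as protonation.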